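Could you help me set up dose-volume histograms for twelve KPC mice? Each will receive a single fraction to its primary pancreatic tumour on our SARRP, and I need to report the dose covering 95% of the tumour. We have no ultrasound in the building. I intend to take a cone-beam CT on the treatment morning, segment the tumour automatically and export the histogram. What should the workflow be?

Your histogram describes whatever you segment, so begin with making the tumour visible. On plain cone-beam CT it will merge with neighbouring organs, however much you rely on extra projections.

On the morning before treatment, give Fenestra LC intravenously, trying the supplier's dose first. It is sold for liver imaging, but it also builds up in these tumours. Allow about 24 hours, because after only one you would see vessels without a clear tumour edge.

On treatment day, acquire the CT at around 60 kV and 0.8 mA with 1440 projections, which adds roughly 6 cGy. Find the mottled mass, and separate it from the enhanced liver and spleen by its shape and location.

Replace the automatic segmentation with a hand-drawn contour that encloses dark patches as well as bright ones. A brightness cutoff could drop real tumour, and your histogram might then report excellent coverage while the omitted tissue is underdosed.

Plan the beams on that full contour, export its cumulative histogram, and report the dose at 95% of its volume.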